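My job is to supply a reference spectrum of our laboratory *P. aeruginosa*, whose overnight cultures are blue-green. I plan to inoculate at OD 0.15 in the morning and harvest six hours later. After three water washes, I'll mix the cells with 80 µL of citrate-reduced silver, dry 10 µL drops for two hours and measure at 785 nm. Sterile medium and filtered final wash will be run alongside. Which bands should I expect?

Leftover broth is the obvious concern, but the medium and final-wash controls should expose it.

What those controls can't cover is a change in the sample after the washing is over. Mine will spend two hours losing water, which most of the cells won't survive. When cells are damaged that late, their contents can join the material being measured, however clean the last rinse was. Even a substance that normally ends up outside may be present within them at harvest.

For this organism the candidate is pyocyanin. My instinct would be to predict purines, see a clean wash, and label every strong peak accordingly. I could then file a pigment spectrum as our nucleobase reference.

So I should expect that pyocyanin may dominate, with bands near 1350, 1560 and 1600 cm⁻¹, probably through release on drying. The timing isn't something I could deduce from the flask. In one common strain the pigment leads at 6 hours and is insignificant at 3 and 24, although by 24 the broth is plainly coloured. Ours may differ.

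I'll add 3- and 24-hour harvests, bring all three to OD 0.3, and match them against pyocyanin and nucleobase standards on this colloid. I'll also measure supernatant from an undried cell and colloid mixture, which should lack the pigment bands if drying is responsible. The reference will be labelled with its harvest time and main contributor.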